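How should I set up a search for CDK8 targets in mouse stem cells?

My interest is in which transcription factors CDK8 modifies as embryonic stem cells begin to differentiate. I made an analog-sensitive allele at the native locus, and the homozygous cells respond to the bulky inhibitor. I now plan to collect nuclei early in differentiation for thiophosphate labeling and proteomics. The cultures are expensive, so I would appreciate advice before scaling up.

A site appears in these datasets only if enough thiophosphate accumulates on it during the incubation. A knock-in can respond perfectly to inhibitor and still fall below that threshold, perhaps because the enzyme is scarce or its sites already carry phosphate.

So give your edited cells more CDK8-AS from a tagged transgene. At the stage you intend to harvest, blot to establish that CDK8 has increased, and probe a tag pulldown for cyclin C to establish that it assembles properly. You might detect a few times more sites and pick up known targets that would otherwise be invisible.

That expectation is borrowed from limited experience with CDK12, so run a small pilot. Treat labeled nuclei with p-nitrobenzyl mesylate and compare thiophosphate ester signals with and without the transgene. Wild-type nuclei plus analog and transgenic nuclei plus normal ATP show the background. Strong specific signal and recovery of known substrates without the transgene would make it unnecessary.

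Added kinase can create false targets. Check which sites fall upon inhibition at normal expression, also trying a CDK8/19 inhibitor because the paralog may compensate, and confirm your favorites with purified kinase.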